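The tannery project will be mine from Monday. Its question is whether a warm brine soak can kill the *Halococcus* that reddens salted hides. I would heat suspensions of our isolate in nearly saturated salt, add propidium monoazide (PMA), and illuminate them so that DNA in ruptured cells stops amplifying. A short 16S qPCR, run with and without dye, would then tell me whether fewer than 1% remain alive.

The salt worries me. It weakens PMA even on purified DNA, and in heat-killed *Halobacterium salinarum* R1, ordinary treatment in brine gives only weak suppression. Should my isolate behave likewise, I could reject a soak that works.

For R1, reducing NaCl to 2 M isn't sufficient. Adding EDTA pretreatment and a 579 bp target brings suppression to about ten cycles or more. *Halococcus* has a different wall, so I can't assume that result will transfer.

I'll begin with live cells and heat-killed cells, confirming the kill by plating. For each, I'll subtract the threshold cycle without PMA from that with it. Near zero for live and at least ten for killed means I keep my protocol.

If the killed shift falls short, my first attempt will be the whole R1 combination: 2 M NaCl, 25 mM KCl and 15% sucrose, then 5 mM EDTA for 10 minutes, 50 µM PMA and the long target. I'd repeat both controls and compare live/dead staining of warmed cells before and after pretreatment. Monday goes to controls, and I'll judge the soak with whichever protocol passes.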